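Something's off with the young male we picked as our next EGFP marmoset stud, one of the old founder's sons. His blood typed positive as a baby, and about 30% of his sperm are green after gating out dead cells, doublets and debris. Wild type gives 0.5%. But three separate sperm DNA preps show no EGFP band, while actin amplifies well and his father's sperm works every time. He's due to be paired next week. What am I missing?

My best bet is that he isn't transgenic, but had a littermate who was. Marmoset twins share a placental circulation and carry each other's blood cells for life, so a positive blood test can belong to the twin, even one lost before birth. Three negative sperm preps outweigh the fluorescence, and I'd hold the pairing.

A chimeric non-carrier can have green sperm despite careful gating. The whole peak tends to shift, so 30% over the gate doesn't mean 30% carry the gene. The possibilities, likeliest first, are:

- The signal is material stuck to the sperm or autofluorescence. His twin's immune cells might deposit EGFP on them, though that is unproven. Wash a fresh sample through a gradient and run it beside an identically handled wild type, before any positive sample to avoid carryover. Autofluorescence usually brightens neighbouring channels too, and microscopy will show where the signal sits.
- He inherited a rearranged copy that expresses but lacks a primer site, while his father also has intact copies. Try a second primer pair within the EGFP coding region, especially if the blood was typed with a different assay.
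- The PCR is marginal in his preps. Spike in a little of his father's DNA to check, and re-extract with proteinase K and about 40 mM DTT if needed.

The quickest check is to run both primer pairs on fresh blood, washed plucked hair roots and purified sperm, ideally by qPCR or droplet PCR. Pull his litter record too. A true carrier should have at least one copy per diploid genome in hair. Positive blood with negative or trace hair and sperm means chimerism. If everything is negative, suspect the original typing or a twin contribution that has dwindled.

Start skin fibroblasts now to confirm it. Fresh skin and cheek swabs contain blood-derived cells, so freeze, thaw and regrow the culture for at least five days before PCR. If fibroblasts and sperm are both negative, expect no transmission, whatever his fluorescence.

Meanwhile, line up a replacement who is PCR-positive in both, without ranking males by percent green. His twin, if male, is a good candidate. I'd also recheck any other breeders typed on blood or fresh skin alone.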